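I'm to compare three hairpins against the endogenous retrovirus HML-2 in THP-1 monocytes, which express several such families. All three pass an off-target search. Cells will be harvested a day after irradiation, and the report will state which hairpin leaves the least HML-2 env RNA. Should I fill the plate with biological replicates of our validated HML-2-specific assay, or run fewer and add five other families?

I'm suppressing one member of a related group, and that gives me pause. When a blocker also reaches its target's neighbours, and they feed the measured outcome, their share gets booked to the target. HML-2 hairpins can lower distant families, possibly by weakening inflammatory signals that drive their promoters, so a fall in interferon could overstate what HML-2 itself supplies.

But that error needs an outcome to which several families contribute. Mine is HML-2's own RNA, and the assay counts nothing else. Whatever the other families do, the hairpin that leaves the least env RNA is the one I've been asked to find.

The wells go to replicates, then. I'll include the usual non-targeting and no-reverse-transcriptase controls, normalise to reference genes, and rank the hairpins by remaining fraction, 2^(−ΔΔCt), with confidence intervals.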